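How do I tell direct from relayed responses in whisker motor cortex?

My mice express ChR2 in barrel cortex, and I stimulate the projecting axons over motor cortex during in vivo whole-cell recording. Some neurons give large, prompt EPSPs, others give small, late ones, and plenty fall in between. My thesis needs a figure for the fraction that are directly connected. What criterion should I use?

Put 1 mM tetrodotoxin (TTX), by itself, on the cortex and see which EPSPs survive strong light. Relayed input requires spikes and drops out. Direct input remains, presumably because ChR2 depolarizes the terminals enough to trigger release. Copying the slice protocol would add the convulsant 4-aminopyridine needlessly, and its thousandfold lower TTX dose could let deep relay cells keep firing.

Use the same stimulus before and after the drug: 2 ms pulses, about 20 mW, and a spot about 400 µm across. Score a cell only after current steps fail to make it spike. Report lost responses as "no detectable direct input," because weak connections could be missed. Separately, verify in some cells that 20 mM NBQX with 30 mM AP5 eliminates the surviving EPSP, and look for labeled somata in motor cortex.

With about 15 cells scored, compare their original onset latencies. Direct responses should start within roughly 5 ms. The best dividing value then serves as your drug-free criterion for other cells recorded under that illumination. If the groups overlap much, stay with TTX.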